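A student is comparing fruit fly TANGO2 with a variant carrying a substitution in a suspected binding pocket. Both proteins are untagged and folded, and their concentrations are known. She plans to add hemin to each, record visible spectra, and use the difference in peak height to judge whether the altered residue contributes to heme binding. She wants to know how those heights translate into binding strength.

First follow both proteins for six hours, with and without 5 mM fresh DTT. The reason lies in how peak height arises.

The corrected signal is proportional to the complex formed so far. For a simple approach to equilibrium, ΔA(t) ≈ ΔAeq × (1 − exp(−kt)), where ΔAeq is the final signal and k is the observed rate constant. Early on, this reduces to ΔAeq × kt, which confounds extent with speed. With ferric hemin, this family can take over four hours to show a peak, so both proteins could look inactive. DTT can yield a larger peak sooner.

Accordingly, use 10 µM each of protein and fresh hemin, kept dark at 20 °C. Scan initially, at 30 minutes, and hourly. Obtain ΔA near 412 nm by subtracting buffer-corrected protein-only and hemin-only controls matched for age and DTT.

At the plateau, the time factor approaches one. Only then can separate tubes of 0–30 µM hemin compare apparent affinities. Timing evidence comes mainly from one bacterial protein, so verify each plateau herself.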